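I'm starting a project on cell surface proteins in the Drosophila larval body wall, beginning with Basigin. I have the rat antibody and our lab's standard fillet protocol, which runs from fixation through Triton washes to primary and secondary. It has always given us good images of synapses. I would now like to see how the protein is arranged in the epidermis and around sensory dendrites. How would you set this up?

Put the primary antibody on the living fillet for 15 minutes before you fix it. With your usual order, Basigin can look excellent in synapses and sensory neurons yet be invisible in the epidermis. You would have an apparently successful stain and the wrong answer for the tissue you care about. Why this happens is unresolved, and stripping away the muscles is not a demonstrated remedy.

For that incubation, work at room temperature and begin with a 1:100 dilution in plain saline, since detergent would damage the membranes. Next, rinse with PBS for 3 minutes, three times over. Without delay, add 4% paraformaldehyde and shake gently for 18 minutes, again at room temperature.

From there, make your wash, permeabilization and blocking solutions with Tween-20, which the rat antibody is reported to need instead of Triton X-100. You can start at 0.3%, though this is not a proven optimum. Merely switching detergent in your old protocol will leave the epidermis blank.

After blocking, counterstain dendrites with anti-HRP, and use anti-Coracle for septate junctions and the places where epidermis wraps dendrites. Finish with secondaries, washes and mounting, keeping Triton out to the end.

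Carry along some fillets fixed first and some given no primary, and photograph them all under the same conditions. Judge your titration by the epidermis, where you should see cell borders and portions of dendrites coinciding with Coracle.

Check that picture against Basigin GFP traps, because live antibody binding can gather proteins into clusters, while tags have their own localization artifacts. Label along a dendrite may be neuronal or epidermal, and knocking Basigin down in the epidermis would help establish its origin and specificity.

You will see only protein with an exposed extracellular epitope. The support is qualitative and involves this antibody alone, so for each later target, try both staining orders with both detergents. For synaptic Basigin, fixing first remains fine.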